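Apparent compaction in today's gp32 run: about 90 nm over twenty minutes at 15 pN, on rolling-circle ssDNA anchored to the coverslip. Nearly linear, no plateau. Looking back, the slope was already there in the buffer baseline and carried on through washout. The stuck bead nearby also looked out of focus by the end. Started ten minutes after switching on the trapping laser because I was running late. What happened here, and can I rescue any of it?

This is almost certainly thermal drift. The trapping laser warms the objective, which shifts the focus and trap relative to the coverslip, often for an hour or more. With a surface tether, that movement reads as a length change, and 4.5 nm per minute is quite plausible. The slope before protein and the defocused stuck bead both point that way.

To see what you can rescue:

1. If the stuck bead was recorded, track it in x, y and z and recalculate the extension using your tether geometry. You can calibrate z afterwards by stepping a similar bead through focus with the piezo.
2. Otherwise, fit a line to the buffer baseline and subtract it, provided the late washout slope agrees. Treat the result as qualitative, because warm-up drift slows with time.
3. Look for residual changes at protein arrival and washout. A prompt step may be real, but slow compaction can't be separated reliably from drift without the reference bead. Don't report the 90 nm as compaction.

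For the repeat:

1. Run the laser through the objective at working power for at least an hour, and let the mounted chamber settle for fifteen minutes.
2. Track a stuck bead throughout, using it for stage feedback if you can.
3. Record ten minutes of baseline, and add protein only once the corrected slope is below about 0.5 nm per minute.
4. Take force-extension curves before and after protein, since they are quick enough to suffer little drift. A flat trace at 15 pN needn't mean no binding, because coated and bare ssDNA can have similar extensions at some forces.
5. Do one mock injection with buffer to establish your detection limit.

If the stuck bead still moves after a full warm-up, check for a loose chamber, cold buffer or an air conditioning draught. Where your laser safety rules allow, switching on before you prepare samples makes the wait almost free.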